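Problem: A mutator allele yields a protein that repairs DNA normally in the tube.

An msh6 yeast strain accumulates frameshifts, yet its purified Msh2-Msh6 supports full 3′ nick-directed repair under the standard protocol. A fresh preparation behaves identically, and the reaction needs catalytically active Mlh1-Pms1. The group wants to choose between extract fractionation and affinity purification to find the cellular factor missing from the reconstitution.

Action: Postpone both searches until you have varied the KCl. There may be no missing factor, because a routine 100 mM can let a faulty activator perform like wild type. A requirement for active Mlh1-Pms1 does not rule this out.

1. Work out the real salt concentration at each reaction stage. Protein storage buffers can add tens of millimolar.
2. Repeat repair with mutant and wild type side by side, adjusted to totals of 100 and 140 mM. The upper figure is only a thinly supported starting point, so back off if wild type falters.
3. Run thirty-minute nicking reactions at identical totals without Exo1, RPA or polymerase, and probe the nicked strand on a denaturing gel blot.
4. From three or more experiments, report (mutant − background)/(wild type − background) for every condition.

If the mutant passes both assays at low salt and fails both at high salt, the existing components already offer an explanation for the strain. If it always passes, consider functions that these assays can overlook, such as sliding clamp formation, before committing to a search.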